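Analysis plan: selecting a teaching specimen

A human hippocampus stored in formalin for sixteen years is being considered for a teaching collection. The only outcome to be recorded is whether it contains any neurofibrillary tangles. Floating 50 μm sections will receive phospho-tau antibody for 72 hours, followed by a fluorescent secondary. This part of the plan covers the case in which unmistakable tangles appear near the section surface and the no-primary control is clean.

The stain will be read as it stands. After years of fixation, human brain can label weakly or only superficially with some antibodies, and additional 72-hour rounds of fresh primary help. That would matter if we were counting through the section or interpreting a doubtful negative.

Here the outcome is presence alone, which a clear tangle at any depth establishes. Revealing more tangles in the interior could not alter the answer. We will save images of the stained and control sections, record the specimen as containing tangles, and finish after one round.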